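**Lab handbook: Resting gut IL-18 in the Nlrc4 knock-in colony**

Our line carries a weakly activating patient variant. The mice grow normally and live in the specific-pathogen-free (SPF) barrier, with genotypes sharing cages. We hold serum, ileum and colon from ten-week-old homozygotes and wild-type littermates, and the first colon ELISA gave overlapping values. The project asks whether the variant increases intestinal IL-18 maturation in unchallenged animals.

1. Record the ELISA as inconclusive. Commensals induce IL-18 in both genotypes and can bury a small mutant contribution. Sharing cages only equalizes that background.
2. Assay the stored serum, because a difference there can help justify several months of rederivation.
3. Have heterozygous embryos transferred into germ-free foster mothers, then intercross the offspring. This is the decisive step, since wild-type IL-18 nearly disappears without microbes while mutation-driven IL-18 can persist.
4. Keep the littermates in isolators until harvest, checking cultures and 16S PCR, because contamination can restore the background.
5. Include age- and sex-matched SPF mice of both genotypes, since some phenotypes need microbial ligands.
6. Snap-freeze flushed, weighed, whole ileum and colon. Isolated epithelium may show only precursor.
7. Assay all four groups together, normalize to weight, and blot one mouse per lane. An ELISA may not distinguish the 24 kDa precursor from mature 18 kDa IL-18.
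8. For each segment, subtract the SPF mutant-minus-wild-type difference from the germ-free difference. This interaction tests masking.
9. Confirm that wild-type IL-18 fell sharply in the isolators, because the evidence for this approach is narrow.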